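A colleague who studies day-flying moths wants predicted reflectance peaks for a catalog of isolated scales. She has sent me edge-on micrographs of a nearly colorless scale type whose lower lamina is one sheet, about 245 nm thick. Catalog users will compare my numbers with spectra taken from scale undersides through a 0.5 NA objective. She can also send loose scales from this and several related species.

Anyone's first attempt would be the soap-film formula, λ = 2nd·cosθ/(m + ½), using chitin's index of 1.56. For d = 245 nm and m = 1, it returns 510 nm head-on, falling to 497 nm over the objective's range of internal angles θ.

I doubt users would find the peak there. In butterfly laminae, observed maxima and minima are typically 40–80 nm longer than calculated, as if the sheet had gained 20–25 nm. Nobody knows why. Stage tilt is far too weak an effect, and removing the metal coat from the thickness only worsens the match. My draft entry will therefore read approximately 535–575 nm.

Carrying this over to moths is an extrapolation, and even butterfly results vary by laboratory. I will accept the loose scales, measure their spectra, and section them across a spread of thicknesses. One subset will set a wavelength offset, and the rest will show whether it predicts well. The catalog will use that calibrated value and state that it does not describe whole wings, where pigment and stacking also matter.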